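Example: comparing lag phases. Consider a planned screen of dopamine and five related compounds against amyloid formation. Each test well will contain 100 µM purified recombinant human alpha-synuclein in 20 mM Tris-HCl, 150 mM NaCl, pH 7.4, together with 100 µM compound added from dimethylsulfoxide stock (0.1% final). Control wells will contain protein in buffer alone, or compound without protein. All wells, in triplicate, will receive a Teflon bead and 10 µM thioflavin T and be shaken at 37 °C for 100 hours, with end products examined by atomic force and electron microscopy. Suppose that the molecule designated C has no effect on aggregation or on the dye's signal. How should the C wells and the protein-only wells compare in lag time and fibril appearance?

The lag phase is the time needed for nuclei to form and multiply until there is enough fibril for thioflavin T to detect. In shaken wells it depends chiefly on protein concentration, pH, salt, temperature, the air and Teflon surfaces where nucleation occurs, and fragmentation by the bead. The two sets of wells share all of these, and they contain the same amount of dye.

Since C itself does nothing, the remaining difference is the dimethylsulfoxide that arrives with it, which the protein-only wells lack. To shift the lag or alter the fibrils, the solvent would have to change the protein's conformation, its solvation or the nucleating surfaces appreciably. That is a reasonable concern at concentrations of several percent and above. Here, 0.1% is about 14 mM, or roughly one solvent molecule per 4,000 waters. Although this exceeds the protein concentration, dimethylsulfoxide is uncharged, fully miscible and only weakly interacting, and at this dilution it leaves polarity, viscosity and surface tension almost unchanged. Any effect should be much smaller than the ordinary scatter of alpha-synuclein lag times, which often differ by hours between identical wells.

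Both sets should therefore give sigmoidal curves, with a flat start, a steep rise and a similar plateau, while the wells containing C without protein stay at baseline. Individual traces will not superimpose exactly, because nucleation and bead motion vary from well to well, but neither set should be consistently ahead.

The C wells and the protein-only wells should have the same lag time within replicate variation, and both microscopes should show the same kind of product in each: abundant, unbranched fibrils, roughly 10 nm across, with similar lengths and clumping.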